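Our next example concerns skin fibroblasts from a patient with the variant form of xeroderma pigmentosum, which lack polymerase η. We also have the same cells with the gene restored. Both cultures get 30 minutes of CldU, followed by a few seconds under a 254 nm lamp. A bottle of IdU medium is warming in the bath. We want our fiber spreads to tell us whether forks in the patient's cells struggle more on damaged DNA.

Ordinarily we add the second label straight away, which can hide a defect if the damage is still developing. That happens with drugs needing activation, such as illudin S, where we would wait roughly three hours after washout.

But our damage came from a lamp. Ultraviolet photoproducts are already there when it switches off, so waiting is unnecessary. Add IdU immediately for 30 minutes, measure fibers where the colors join, and divide IdU length by CldU length for each. Then compare the patient's cells with the corrected cells, alongside unirradiated controls.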